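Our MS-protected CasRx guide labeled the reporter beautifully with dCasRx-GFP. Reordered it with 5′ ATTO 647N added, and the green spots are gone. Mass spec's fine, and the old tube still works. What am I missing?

My best bet is that the dye is on the wrong end. CasRx guides carry the direct repeat at the 5′ end, so you have put a bulky, hydrophobic dye beside the part the protein grips. That could impair folding or loading while leaving the mass spec perfect. I'd move it to the 3′ spacer end on a flexible linker, keep the MS protection, and use a more soluble dye such as Alexa Fluor 647.

The next suspect is ATTO 647N itself, which sticks to membranes and plastic and can accumulate at mitochondria, so less guide may reach the protein. Changing the dye addresses that too. Also compare the two order sheets, because mass spec only confirms what was ordered, and adding a dye can displace terminal modifications. Check the concentration on a denaturing gel against the old tube.

Before reordering, look at your cells in far-red. Signal in blobs or along mitochondria suggests trapping, while little signal suggests poor delivery. Far-red spots at the reporter would mean that the guide works and the problem is GFP detection, possibly quenching, though I think that is less likely.

The most useful bench test is a native gel shift. Heat both guides to 70°C for five minutes, cool slowly, and incubate about 100 nM of each with a protein titration up to fourfold excess. If only the old guide shifts, loading is the problem. If both shift, add target RNA to check recognition, and if that works too, try delivering preassembled complex.

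For the new order, check whether you use the full 36 nt repeat or the mature 30 nt form. dCasRx can still process the longer one, which would remove a 5′ dye, although that alone wouldn't explain losing the green spots. Test one 3′ labeled guide at small scale first. If you only need to follow delivery, keep the old guide and add a fluorescent dextran or labeled unrelated oligo.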